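Anyone blotting ApoE would assume that a fainter band means less protein. Yet the antibody WUE-4 detects it poorly when it carries sialic acids, possibly because these sugars cover the epitope. Extra sugar can therefore pass for reduced secretion.

My other reading concerns lipids spotted on membranes. Applying blocking protein first can stop a test protein from binding them, possibly by burying their small head groups. In each case the target stays put while its signal fades.

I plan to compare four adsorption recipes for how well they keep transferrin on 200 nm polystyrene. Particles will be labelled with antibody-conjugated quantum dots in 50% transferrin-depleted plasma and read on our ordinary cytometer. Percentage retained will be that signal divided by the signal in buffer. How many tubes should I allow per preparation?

My numerator and denominator differ in what surrounds the site, and uneven covering doesn't cancel in a ratio. Plasma could be my sugar or blocker, making every recipe look leaky however often I replicate. Loose proteins may wash away, but others can adsorb firmly, so any drop that survives washing needs a gel before I call it loss.

Even with depletion and full retention, 50% plasma leaves only 5–20% of the buffer signal, probably through screening by loose proteins. I therefore need four arms. Besides the original two, one gets plasma, a wash and labelling in buffer, and supplies my new numerator. Another gets labelling in buffer, a wash and reading in plasma, to check for quenching. All will run near 10¹¹ particles/mL, putting many in each event. I'll allow four tubes per probe concentration, plus probe-only blanks, and compare titration plateaus.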